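Does a protein that shines in a tube shine equally in an animal? Purified StayGold monomers promise more light than mNeonGreen, yet in young zebrafish embryos they only match it or fall short, for unknown reasons. Laser power chosen from the tube underexposes the images. A calibration need not survive a change of subject.

**Exercise**

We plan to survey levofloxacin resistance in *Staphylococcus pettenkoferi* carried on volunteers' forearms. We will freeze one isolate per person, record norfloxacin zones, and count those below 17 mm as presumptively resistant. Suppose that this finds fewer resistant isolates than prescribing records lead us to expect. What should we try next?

**Solution**

Like the laser setting, the cutoff was established on other subjects, and it imports their usual values, though the cases share no known mechanism. This species has large zones, typically about 36 mm, which is probably why levofloxacin-resistant isolates can shrink to 22–25 mm and still pass. The survey could therefore undercount.

Before recruiting more volunteers, return to the recorded diameters. Thaw isolates that passed with less than roughly 30 mm, a cautious but unvalidated trigger, and measure their levofloxacin minimum inhibitory concentrations. Test the screen-positive isolates too, since some resist only norfloxacin. Then recalculate prevalence, counting values above 1 mg/L as resistant.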